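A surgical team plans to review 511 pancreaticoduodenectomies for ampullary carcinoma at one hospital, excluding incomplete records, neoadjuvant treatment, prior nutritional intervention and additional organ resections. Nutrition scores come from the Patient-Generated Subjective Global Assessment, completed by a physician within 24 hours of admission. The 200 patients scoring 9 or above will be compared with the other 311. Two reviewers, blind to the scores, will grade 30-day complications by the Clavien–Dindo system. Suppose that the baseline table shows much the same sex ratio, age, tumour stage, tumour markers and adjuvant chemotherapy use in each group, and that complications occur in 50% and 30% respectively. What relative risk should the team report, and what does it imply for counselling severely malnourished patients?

Let's start with the counts: 100 of 200 patients against about 93 of 311. Dividing 50% by 30% gives 1.67. Now, what else differs between those groups?

Since nobody was randomised, we might suspect that the malnourished patients are older or have more advanced cancer. To create a 20-point gap, though, such a factor would need to be both strongly predictive and badly imbalanced. Even one that raised risk from 25% to 50% would, with a 20-point imbalance, explain only five points. Our table shows similar age, stage and markers, so these are poor explanations. Adjuvant chemotherapy comes after surgery and can't be a baseline cause. Unmeasured frailty or jaundice could contribute, which limits causal claims, but the score would still identify patients at higher risk.

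Next, would errors in grading cancel? Scoring precedes surgery and the reviewers are blind, which removes the obvious biases. Clavien–Dindo does depend on treatment, however, and malnourished patients may more readily receive transfusions or parenteral nutrition, both of which can count as grade II. To erase the gap, roughly 40 of their 100 cases would have to be extra events of that kind alone. After an operation with so many fistulas, infections and emptying problems, that seems unlikely, and a breakdown by grade will show it.

So we report a relative risk of 1.67, with an approximate 95% confidence interval of 1.3 to 2.1, for scores of 9 or above against lower scores. We can tell comparable severely malnourished patients that about five in ten have a complication of some grade within 30 days, compared with three in ten better-nourished patients. That supports counselling them about higher risk and arranging nutritional assessment and support before surgery, although this study doesn't measure how much that support would lower the risk.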